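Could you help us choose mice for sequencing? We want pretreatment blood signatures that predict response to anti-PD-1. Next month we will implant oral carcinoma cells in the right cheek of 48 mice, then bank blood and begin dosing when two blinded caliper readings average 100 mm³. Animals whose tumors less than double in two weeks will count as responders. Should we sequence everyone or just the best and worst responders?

Secure the response labels before choosing samples. At that reading, calipers may be gripping almost entirely normal cheek, so your signature could predict failed engraftment instead of drug response.

Scan by CT before dosing, and calculate tumor volume by automated subtraction of the mirrored healthy side. Validation is limited, so check tumor-free cheeks and repeat scans, then enroll well above their noise. Define doubling from scans alone and sequence across the response range.

Without imaging, randomize to antibody or control on a fixed day, discard the doubling rule, and test whether signatures predict treatment differences in later absolute volume.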